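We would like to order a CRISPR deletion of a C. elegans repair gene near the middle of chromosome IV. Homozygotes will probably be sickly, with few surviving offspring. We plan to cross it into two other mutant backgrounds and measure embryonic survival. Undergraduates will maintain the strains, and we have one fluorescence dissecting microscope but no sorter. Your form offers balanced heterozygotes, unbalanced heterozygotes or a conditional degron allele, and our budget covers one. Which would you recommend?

Order the balanced heterozygotes, with a fluorescent balancer. The stock stays healthy, students can maintain it by picking glowing worms, and you get fresh homozygotes every generation by picking their nonfluorescent siblings. That also limits the mutations and suppressors that build up in homozygous repair mutants. You need only tens of mothers per genotype, so one microscope is plenty.

Ask which balancer covers your gene:

- My first choice is an inversion such as tmC5 with a fluorescent pharynx marker, provided your gene lies within its interval. It is stable and produces no aneuploid embryos.
- The usual alternative is nT1[qIs51]. It works well for maintenance, but its heterozygotes normally lay well over half dead eggs, so they cannot serve as viability controls. It also involves chromosome V, which complicates crosses if either of your other mutations is there. For some repair double mutants, an nT1 stock may exaggerate lethality even in homozygotes that no longer carry the balancer, for unknown reasons.

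Unbalanced heterozygotes need repeated PCR because the deletion is steadily lost, so they make sense only if they are much cheaper and you can balance them yourselves. A degron is better for timed or tissue-specific depletion, or if homozygotes lay no eggs, but it adds a TIR1 transgene to every cross and may not mimic a null.

Request removal of most or all of the coding sequence, sparing neighboring genes, along with sequenced junctions and genotyping primers. Outcross at least four times and freeze several vials promptly, then keep the balancer in both double mutants.

For the assay, single 10 to 15 nonfluorescent L4s per genotype at 20°C, transfer them daily, and count larvae and unhatched eggs 24 hours after each transfer. Run wild type and the single mutants alongside, in three independent repeats. Use first-generation homozygotes throughout, since maternal product can make them healthier than later generations. If a double gives no hatching, rederive it with a different balancer, or by genotyping offspring of unbalanced heterozygotes, before calling it completely lethal.

Have the students pick individual fluorescent worms rather than chunking, and check that each plate still segregates sickly nonfluorescent offspring. If that pattern changes, thaw a fresh vial.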